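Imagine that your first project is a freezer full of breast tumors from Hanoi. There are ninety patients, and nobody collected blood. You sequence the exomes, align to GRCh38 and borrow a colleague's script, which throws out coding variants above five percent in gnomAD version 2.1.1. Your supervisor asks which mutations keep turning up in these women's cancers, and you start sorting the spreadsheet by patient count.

Before you answer, ask what that script does with an empty cell. It keeps the variant. Yet an allele can be carried by most of a population and be missing from a release, perhaps through liftover, coverage or indel calling. Your sorting puts exactly those alleles on top.

So normalize your variants, let empty mean unknown, and fetch current East Asian frequencies. Use gnomAD exomes and genomes, ExAC, 1000 Genomes and a Vietnamese panel. If any one exceeds five percent, the variant goes.

How much does the release matter? Think of about a quarter more removals from newer exomes alone. We have little evidence on how widely that holds, so run your calls through both versions. Subtract old removals from new, divide by old, and multiply by a hundred.

Then inspect what you threw out, because real mutations can go too. Check your leaders in another local panel, and doubt any for which most carriers show forty to sixty percent variant reads. To be certain, you still need each woman's normal tissue.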